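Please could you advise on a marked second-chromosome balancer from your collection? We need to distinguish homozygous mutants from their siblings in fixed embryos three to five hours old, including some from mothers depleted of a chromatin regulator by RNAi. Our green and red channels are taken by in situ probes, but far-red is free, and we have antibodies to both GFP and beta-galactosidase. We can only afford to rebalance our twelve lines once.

I'd use CyO, ftz-lacZ, available from Bloomington, with anti-beta-galactosidase in far-red, but test it before rebalancing. Depleting a maternal chromatin regulator could silence the reporter, making balancer embryos look like homozygous mutants.

- Cross balancer males to RNAi and control mothers, and run your full in situ protocol. Half the embryos should stain clearly in both, including at three hours.
- If the youngest stain weakly in both, reduce proteinase K or detect lacZ RNA in far-red.
- If only the RNAi embryos lose signal, test CyO, hb-lacZ, or genotype by single-embryo PCR after imaging.

GFP balancers are a poorer choice here, since many come on too late or deposit GFP maternally. Rebalance all twelve lines once a marker passes in the RNAi background.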